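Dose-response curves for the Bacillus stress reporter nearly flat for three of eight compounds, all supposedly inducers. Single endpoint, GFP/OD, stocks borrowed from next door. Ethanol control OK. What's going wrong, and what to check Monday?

My first bet is that the single endpoint misses the response, with the borrowed stocks a close second. The ethanol control shows that the reporter works, but not that the timing or doses suit those three compounds.

Start Monday with the raw OD and GFP values you already have:

- If growth is inhibited at intermediate doses, the compound is active, so suspect timing. Early pulses dilute away, and slow responses arrive after the read.
- If growth is unaffected throughout, suspect degraded, precipitated or overly dilute stock. Make it fresh and extend the range upward.
- If growth stops at every dose, cells may be unable to make GFP. Extend the range down a hundredfold.
- If the wells are colored or cloudy, subtract compound-only blanks before dividing by OD.

Then run one kinetic plate, starting with exponential cells at OD600 around 0.1 and reading every 10 minutes for four hours at 37 °C with shaking. Use threefold dilutions spanning the MIC, borrowed and fresh stocks side by side, matched solvent, 4% ethanol and a reporter-free strain.

If this is a σB reporter, check whether all three are energy stressors. Ethanol acts through RsbU, so it would still work with a defective RsbP branch. If one is mycophenolic acid, which acts indirectly and can take hours to induce σB, start more dilute and follow it for eight hours or so, watching for stationary-phase induction in the solvent wells. Should the curves stay flat, RT-qPCR of a native target at 10, 30 and 90 minutes (also several hours for mycophenolic acid) will separate failed induction from failed reporting.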